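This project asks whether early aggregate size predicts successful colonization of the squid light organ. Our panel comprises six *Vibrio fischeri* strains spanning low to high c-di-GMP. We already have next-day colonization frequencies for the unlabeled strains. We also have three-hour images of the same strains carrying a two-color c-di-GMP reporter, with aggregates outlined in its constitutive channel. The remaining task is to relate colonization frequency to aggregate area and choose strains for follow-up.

The existing outlines will not supply the predictor. Reporter expression rises with c-di-GMP, and a strongly inducing strain can form small, diffuse groups when it would otherwise form large aggregates. Pairing those areas with colonization by unlabeled bacteria could hide or reverse the relationship. Using the constitutive channel cannot correct altered behavior.

1. We will make a version of each strain carrying only constitutive GFP. GFP and reporter versions will go into separate animals at matched doses and be imaged at three hours.
2. All areas and counts, including zeros, will come from the GFP animals. This is the essential step, and these groups will receive the most animals because size differences can be hard to resolve.
3. We will compare area, number and compactness between versions of every strain, beginning with the highest-signal strain. Neither good performance in culture nor agreement in wild type validates a mutant.
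4. Where versions disagree, a constitutive mCherry version will identify which construct is the outlier.
5. Where they agree, we will outline aggregates in the reporter's constitutive channel and calculate relative c-di-GMP as (responsive signal − background)/(constitutive signal − background).
6. For mismatched strains, we will report that no reliable host level was obtained. Readings from culture and from seawater under inoculation conditions will be labeled as indirect evidence.
7. We will plot colonization frequency against GFP-derived area for all six strains and choose follow-up strains from that plot. To test whether a phenotype requires high c-di-GMP, we will express a heterologous phosphodiesterase and look for rescue against an empty-vector control.

Evidence for reporter interference is narrow and qualitative. Its threshold is unknown, and heavy expression is an untested explanation. If all six strains pass step 3, later experiments may use the reporter for both measurements.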